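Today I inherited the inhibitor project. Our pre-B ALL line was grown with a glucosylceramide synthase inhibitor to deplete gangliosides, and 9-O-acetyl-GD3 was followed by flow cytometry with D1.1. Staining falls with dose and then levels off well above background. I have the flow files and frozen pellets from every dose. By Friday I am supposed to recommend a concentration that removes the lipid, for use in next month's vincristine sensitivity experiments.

Normally I would raise the dose until staining reached background, but that assumes all the signal is lipid. D1.1 detects numerous proteins in pre-B ALL lysates, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. The plateau could be protein, and chasing it might just make the cells sick.

My recommendation must therefore come from lipid extracts. I will measure the ganglioside at each dose by mass spectrometry, omitting alkaline cleanup because it strips O-acetyl groups.

Then I will examine the proteins. Blotting should work, since their 9-O-acetyl sialic acid can last through the gel and transfer.

First, I will lyse treated and untreated cells in 1% Triton X-100 at pH 7.4. Adjacent strips get D1.1, anti-nucleolin and the esterase-inactive viral hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. The expected sizes come mostly from one line, so mine may differ.

Second, I will capture on Cancer antennarius lectin with 50 mM calcium chloride, elute with 200 mM citrate, and compare input, flow-through and eluate. Much nucleolin and many reactive proteins will probably pass through, so I cannot label them all O-acetylated.

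Third, I will add sialidase to the eluate. The 100 kDa band should go, with nucleolin dropping to roughly 75 kDa. A lingering D1.1 doublet there could reflect resistant sialic acids or binding that needs none. Clostridium perfringens sialidase favors α2,3 linkages, and O-acetylation may inhibit it.

Fourth, I will immunoprecipitate nucleolin and blot with D1.1, because the direct evidence is for M-T6004. Unknown bands go for mass spectrometry.

Finally, replicate strips get active 9-O-acetylesterase, inactive enzyme or buffer. If only active enzyme removes probe binding, the protein is O-acetylated. D1.1 needs its own strips to show whether it requires that group.

I will recommend the lowest tolerated dose that depletes the extracted ganglioside, even if those cells still stain.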